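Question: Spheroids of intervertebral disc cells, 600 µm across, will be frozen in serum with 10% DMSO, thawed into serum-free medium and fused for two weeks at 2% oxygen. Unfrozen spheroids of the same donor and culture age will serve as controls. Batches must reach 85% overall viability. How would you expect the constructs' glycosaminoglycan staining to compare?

Model answer: Differences between donors might seem the main concern, but both groups share one. More troubling is a pass mark applied to all regions together, since spared material waters down any localised effect. Editing of a plasmid in fish embryos is underestimated in this way, probably because untouched cytoplasmic copies are counted with the edited nuclear ones.

Here the core could mask the surface. Losing the outer 10 µm leaves about 90% viability, so spheroids with dead contact faces would pass as sound.

Cartilage microtissues thawed this way can suffer surface death, presumably from rapidly losing the osmotic pressure of surrounding protein. They stain more weakly and retain glycosaminoglycan-poor seams. I would suspect the same in disc cells, and test it with confocal live/dead imaging and an additional group. Wash that group's 1 mL vials in 10 mL of warm, DMSO-free medium with 90% serum, followed by five minutes each in 50% and 10%, then serum-free medium. If the suspicion holds, its surfaces and joints should be closer to the controls'.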